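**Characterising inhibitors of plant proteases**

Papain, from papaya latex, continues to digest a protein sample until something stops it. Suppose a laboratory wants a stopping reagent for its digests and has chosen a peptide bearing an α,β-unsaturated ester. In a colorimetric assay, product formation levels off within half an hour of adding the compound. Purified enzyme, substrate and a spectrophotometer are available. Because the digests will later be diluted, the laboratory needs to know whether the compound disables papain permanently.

Use jump dilution after both a short and a long preincubation. A mild Michael acceptor can silence an enzyme in a tight, reversible complex hours before the two become permanently joined. Progress curves count both states as inhibited, so even five half-lives taken from them may be too short a wait.

1. Mix enzyme with excess inhibitor, for example 100 nM with 500 nM. Hold portions for 1 hour and 12 hours, having checked that enzyme and compound survive that long.
2. For each duration, prepare a vehicle control and known reversible and irreversible inhibitors. Proteases can lose considerable activity on standing, which a fresh control would wrongly attribute to the compound.
3. Dilute each mixture 100-fold into substrate at about five times Km, and record product P against time t.
4. Fit curved traces to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, where vᵢ and vₛ are the initial and final rates and k is the recovery rate constant.
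5. Calculate recovery as R = vₛ/v(control), using the control of the same age.

The comparison between durations decides the classification. Negligible recovery at both means irreversible inhibition on that timescale. Substantial, stable recovery means reversible inhibition over the period tested. Recovery that falls towards zero provisionally indicates slow irreversible inactivation. Activity returning after a short preincubation alone leaves the mechanism undetermined.

Twelve hours is a starting point with limited evidence behind it, and neither a related enzyme nor a close analogue reliably predicts the wait. If R is still falling, add time points and estimate the time needed from the slope of ln R against preincubation time, assuming first-order loss.

Tight reversible inhibitors can also give low recovery. Inspect the traces for upward curvature, then remove free inhibitor and use native mass spectrometry to look for an adduct that survives high collision energy. State the preincubation time with every conclusion.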